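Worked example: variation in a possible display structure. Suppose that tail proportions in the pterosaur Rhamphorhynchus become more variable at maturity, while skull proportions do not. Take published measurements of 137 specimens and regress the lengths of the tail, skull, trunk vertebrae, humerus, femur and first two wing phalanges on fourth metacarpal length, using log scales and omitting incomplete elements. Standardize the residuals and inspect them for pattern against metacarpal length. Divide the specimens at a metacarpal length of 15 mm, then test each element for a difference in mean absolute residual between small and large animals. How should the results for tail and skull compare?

The two size groups differ in more than maturity, so I would first ask whether measurement error cancels between them. It need not: a half-millimetre error is 5% of a 10 mm metacarpal but 2% of a 25 mm one. Because the metacarpal is the predictor throughout, this adds scatter to the small animals for every element. It works against the tail effect, and could make the skull look slightly less variable in large animals. Hiding the effect would require the excess error variance in small specimens to rival the added biological variance. For a clearly measurable bone and an appreciable change in tail proportions, some weakening is more likely than erasure, and the limb elements will reveal any shared trend.

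The 15 mm boundary is also only a proxy for maturity, and the larger group will include immature animals. That dilutes the contrast without reversing it, since the mature, more variable tails still fall on the large side.

Finally, a couple of odd specimens could sway the test, especially as complete tails will number well below 137. However, absolute residuals are less sensitive to extremes than variances are, and points large enough to shift a mean of dozens substantially should stand out on your plots. Inconspicuous ones could tip a borderline P value, which refitting without each specimen in turn would expose, but are unlikely to manufacture or conceal a strong difference.

Under your supposition, the tail residuals should fan out with increasing metacarpal length, giving a higher mean absolute residual in large animals. The skull should show no corresponding increase, with roughly similar scatter in both groups. Whether the tail difference reaches significance depends on its size and the number of complete tails. That pattern would be consistent with a display function, though it would not establish one.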